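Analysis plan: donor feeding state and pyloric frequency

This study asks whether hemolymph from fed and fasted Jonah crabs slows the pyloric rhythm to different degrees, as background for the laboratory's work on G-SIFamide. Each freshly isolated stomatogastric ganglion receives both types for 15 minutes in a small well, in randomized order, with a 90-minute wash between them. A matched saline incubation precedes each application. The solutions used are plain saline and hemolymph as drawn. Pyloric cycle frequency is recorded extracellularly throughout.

We will analyze this as an ordinary two-period crossover. Separate groups of ganglia would be needed if we were measuring gastric mill activation after adding G-SIFamide to hemolymph, or after applying it at 10 μM in saline, because one such treatment blunts that response for hours. These preparations receive no added peptide, and our endpoint is pyloric frequency. Both periods will therefore be retained.

For every incubation, we will exclude the first minute and average frequency over the remainder. The response will be the frequency in hemolymph minus that in the preceding saline incubation, which also accounts for warming in the well.

The primary model will contain donor feeding state and period as fixed effects and ganglion as a random effect. We will report the fed-minus-fasted estimate and its 95% confidence interval, with sample size stated as the number of ganglia. As routine quality control, we will plot the two saline baselines for each preparation to reveal drift. Pairing removes stable differences among ganglia and makes economical use of the animals.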